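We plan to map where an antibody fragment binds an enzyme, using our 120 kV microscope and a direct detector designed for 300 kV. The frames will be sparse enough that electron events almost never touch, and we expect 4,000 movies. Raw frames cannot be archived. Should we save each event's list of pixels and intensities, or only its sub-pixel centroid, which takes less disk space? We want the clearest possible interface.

Two electrons being counted as one is the usual fear, but your sparse frames take care of that.

What matters here is that one option permanently replaces a shape with its weighted mean. Whenever a signal has a strong core and a dim extension on one side, the mean slides away from the core. Once the shape is discarded, nobody can tell which way it slid.

For you, the core appears to be where the electron entered, and the extension is weak charge, probably left by backscattering. At 120 kV, roughly a quarter of events can cover five or more pixels, and for these the centroid is clearly worse than simply taking the brightest pixel. A centroid archive would lock in that blur, and you might put faint side chains at the interface down to flexibility.

So save the pixel lists, which also allow a rule that beats either single point. Place events of one to four pixels at their sub-pixel centroids. For any larger event, divide its one count equally among its pixels, so that a six-pixel event adds one sixth to each, regardless of brightness.

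The evidence comes from a single detector model, so confirm the ranking and cutoff on an early batch. Reconstruct each event size with equal counts and identical particles and alignments, and put the boundary where the half-map Fourier shell correlation falls off sharply. Then render all the movies with centroids below that boundary and even spreading from it upward, before you run motion correction.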